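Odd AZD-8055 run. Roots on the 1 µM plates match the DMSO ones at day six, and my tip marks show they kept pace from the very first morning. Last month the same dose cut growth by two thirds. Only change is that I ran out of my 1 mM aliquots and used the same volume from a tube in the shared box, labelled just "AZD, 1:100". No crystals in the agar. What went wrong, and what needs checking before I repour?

You most likely underdosed. If "1:100" means a hundredfold dilution of a 1 mM stock, the tube held 10 µM and your plates got 10 nM, which could easily leave growth looking normal. If the parent was 10 mM, they got 100 nM, where I'd expect a modest effect. Keeping pace from the first morning points to too little active drug from the start, and the lack of crystals makes precipitation unlikely.

Check these before you repour:

1. Find out who made the tube, and ask for the parent concentration, solvent and date. A dilution made in water or medium, or thawed repeatedly, may be weaker than its nominal strength.
2. Confirm that it is AZD-8055. Many unrelated compounds share the AZD prefix. If nobody can vouch for the tube, don't use it again.
3. Check your pipetted volume against last month's notes. For 1 µM you need 100 µl of 1 mM stock per 100 ml of medium, giving 0.1% DMSO.

The quickest fix is new stock from powder or a documented concentrate. At about 465.5 g/mol, 1 mg in 215 µl of dry DMSO gives 10 mM. Dilute that tenfold in DMSO and freeze single use aliquots at -20°C, labelled with the full name, concentration, solvent and date. Add it to agar cooled to about 50°C. Don't compensate with a hundred times more of the shared tube, as that could mean 10% DMSO.

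On the next run, include DMSO alone and 0.1, 0.3 and 1 µM from the new stock. Your tip marks should show clear slowing at 1 µM within a day or two, so you can confirm it on spare seedlings before committing valuable ones. If verified stock also fails, check the seed line and try another lot of compound.

Record the failed run as an unknown dose, and warn anyone else who has been using that tube.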